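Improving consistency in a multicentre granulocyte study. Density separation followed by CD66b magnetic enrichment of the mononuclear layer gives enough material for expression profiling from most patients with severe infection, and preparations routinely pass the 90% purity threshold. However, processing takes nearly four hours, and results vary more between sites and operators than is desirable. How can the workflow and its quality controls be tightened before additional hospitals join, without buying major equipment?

I would standardise the time from venepuncture to processing first, because neutrophils activate and shift density as blood stands. Use one anticoagulant, keep blood at room temperature, and aim to start within an hour, with a two-hour limit.

Next, fix the gradient conditions: for example, 1:1 dilution, 1.077 g/mL medium, and 400 g for 30 minutes at 20°C without the brake. Demonstrate interface collection on video, and supply common reagent lots. After harvesting, work cold in calcium-free buffer with 2 mM EDTA and a fixed bead-to-cell ratio.

To shorten the day, time each step, prepare tubes beforehand, and lyse cells for RNA immediately after enrichment, checking purity on a separate aliquot. Direct whole-blood magnetic isolation is faster, but only suitable if you can give up studying the low-density fraction specifically.

Purity alone is insufficient, since a few RNA-rich monocytes can distort a granulocyte profile. In sepsis, the beads can capture CD66b-low CD14+ monocytic cells that count towards CD66b purity. Plot CD66b against CD14 for every preparation, keeping monocytes in the scatter gate, and base your threshold on CD66b-high CD14-negative cells. If the monocytic share is substantial, deplete CD14+ cells first at all sites and recheck. Record contaminant percentages, viability, recovery, RNA quality and maturity by CD10 and CD16, with central gating. Extract and sequence centrally, mixing sites within batches.

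Before expanding, have operators process split patient samples, as healthy blood yields too few low-density cells. Disagreement points to technique, while agreement suggests delays, local equipment or case mix. Require three runs within preset limits from each new operator, and review site trends monthly.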